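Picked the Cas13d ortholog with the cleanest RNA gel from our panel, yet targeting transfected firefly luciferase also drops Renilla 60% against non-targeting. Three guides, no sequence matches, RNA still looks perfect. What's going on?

This is most likely collateral cleavage. Transfected firefly is a very abundant target, so it activates plenty of Cas13d, which then cuts bystanders such as Renilla mRNA. A gel mostly reports on rRNA and can look perfect while mRNAs are being lost, so your screen may have picked an ortholog that simply spares ribosomes. Three guides giving the same result make sequence-specific off-targets unlikely.

The quickest test is one plate comparing targeting and non-targeting guides with and without firefly plasmid, alongside catalytically dead enzyme. Keep total DNA constant with empty vector. If Renilla falls only with both target and active nuclease, that is collateral activity. A drop without firefly points instead to the guide constructs or their preps, so remake those together with the control.

Also measure Renilla mRNA by qPCR on DNase-treated RNA, normalizing to a spike-in added per cell, since housekeeping transcripts may fall too. Lower mRNA supports direct cleavage, whereas unchanged mRNA suggests a secondary block in translation.

If it is collateral, rescreen your panel for Renilla sparing at matched knockdown, comparing each enzyme with its own non-targeting control. Include hfCas13d and the orthologs you rejected on the gel, since an enzyme that fragments some rRNA can still do the least damage to mRNAs. To reduce the effect with your current enzyme, try 10-fold and 100-fold less firefly plasmid, lower the Cas13d dose and read at 24 hours, or use siRNA if you just need knockdown. Meanwhile, report the two luciferases separately, because dividing by a falling Renilla understates the firefly loss.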